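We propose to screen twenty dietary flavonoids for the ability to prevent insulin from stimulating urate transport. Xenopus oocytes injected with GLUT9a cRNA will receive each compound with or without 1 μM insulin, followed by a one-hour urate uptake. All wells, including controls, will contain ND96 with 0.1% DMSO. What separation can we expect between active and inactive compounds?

Review: Solvent effects are an obvious objection, but DMSO is matched throughout. The weaker point is that the screen depends on a native pathway responding well in a buffer chosen by habit. If the buffer already holds the response down, an inhibitor has nothing left to remove.

That is the case for the oocyte's insulin response in ND96. Its 2 mM K⁺ can conceal a roughly threefold rise in GLUT9a uptake, probably through weaker signalling. I expect almost no separation, so useful compounds would be discarded.

Move both insulin treatment and uptake into K⁺-free medium, replacing the KCl with NaCl to give 98 mM. Before screening, confirm a clear response and test 50 μM LY294002, a PI3K inhibitor that should nearly abolish it. Retain the compound-only wells, because inhibitors, like K⁺ removal itself, can shift basal transport. Score each compound against its own background-subtracted baseline, by both the ratio and the absolute amount of uptake that insulin adds.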